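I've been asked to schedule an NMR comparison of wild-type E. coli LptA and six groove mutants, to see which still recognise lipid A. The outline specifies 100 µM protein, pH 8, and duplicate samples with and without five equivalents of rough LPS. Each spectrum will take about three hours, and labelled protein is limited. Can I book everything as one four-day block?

Twenty-eight spectra come to 84 hours, so they fit. But I'd be scoring loss of function by the absence of a response, using a ligand that is reluctant to enter water. If too little is available, good and bad sites all stay empty, and duplicates only reproduce the silence.

Rough LPS can produce exactly that silence with these transport proteins, and adding detergent doesn't necessarily help. Every mutant would look defective, the wild type would too, and I'd have spent the protein without separating them.

So I'll build the schedule around smooth LPS. LptA needn't contact the O-antigen for me to benefit from the dispersal it provides. Since the mapping evidence rests on a single laboratory-purified serotype, our batch gets a pilot day with wild type.

I'll start at 0.1 mg/mL in matched, detergent-free buffer, dividing intensities by their LPS-free values as I go. Other proteins can lose entire domains' signals by 0.2–0.5 mg/mL, probably by riding on micelles, so I shouldn't jump to the top dose. If the peaks hold, I'll continue to about 0.8 mg/mL and look for small, clustered shifts. I expect no saturation, so I'll compare responses at one mass concentration and promise no Kd values. I'll confirm the four days once the wild type responds clearly.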